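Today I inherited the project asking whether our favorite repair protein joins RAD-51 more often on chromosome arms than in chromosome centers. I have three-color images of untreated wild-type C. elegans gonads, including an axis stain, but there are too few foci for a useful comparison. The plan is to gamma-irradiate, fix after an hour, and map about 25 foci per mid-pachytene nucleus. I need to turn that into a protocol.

I should start near 30 Gy, using the count-based rule of dose ≈ (target − 5) / 0.7. Standard break yields overpredict induced foci threefold and would steer me toward little more than 10 Gy, where I can expect only about 12. Going much higher would spoil my map, since 60 Gy or more erases the normal preference for arms. These are one lab's figures, and results elsewhere are mixed. I will therefore check counts and positions at 0, 10, 20, 30 and 45 Gy, interpolate, and confirm independently, favoring 30 Gy or less.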